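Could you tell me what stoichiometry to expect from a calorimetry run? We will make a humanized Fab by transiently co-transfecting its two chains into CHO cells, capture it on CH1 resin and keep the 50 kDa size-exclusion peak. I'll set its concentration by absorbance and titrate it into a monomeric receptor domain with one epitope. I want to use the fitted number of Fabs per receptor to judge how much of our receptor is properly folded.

Expect one Fab per receptor if the receptor is fully active and the syringe really contains Fab. Your purification cannot establish the second condition. In transient CHO culture, certain humanized heavy chains are secreted as stable, disulfide-linked homodimers even with light chain co-transfected. A dimer of Fd (VH-CH1) binds CH1 resin, weighs about 50 kDa, reduces to 25 kDa chains and melts in the Fab range. Most sequences give no appreciable dimer, but a gel or melting curve won't tell you whether yours does.

If only a fraction f of the titrant binds and a fraction r of the receptor is active, the fitted ratio is about r/f. Inactive titrant could therefore make a partly misfolded receptor look perfect, and you cannot assume that a dimer binds as Fab does.

Work in this order:

1. Calculate the Fd–light and Fd–Fd masses from the mature chains, including tags and expected modifications. Subtract about 2 Da per disulfide.
2. Run non-reduced intact LC-MS on the final pool, deconvolute the spectrum and look for both masses. Fd–light alone supports Fab within the detection limit. An Fd–Fd peak shows dimer, but not its exact share, so don't use peak heights to correct your concentration.
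3. If dimer appears, first try transfecting with a fivefold molar excess of light-chain DNA. This can clear a few percent from full-length IgG at some cost in yield, but may not clear higher levels or carry over to Fab.
4. Repeat the intact mass on the new preparation. If dimer persists, cleave Fab from IgG verified free of homodimer.
5. Dialyze the confirmed Fab and receptor into the same buffer, remeasure their concentrations, titrate and subtract the heat of dilution.

Use the fitted ratio to grade the receptor once the Fab's pairing is confirmed.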